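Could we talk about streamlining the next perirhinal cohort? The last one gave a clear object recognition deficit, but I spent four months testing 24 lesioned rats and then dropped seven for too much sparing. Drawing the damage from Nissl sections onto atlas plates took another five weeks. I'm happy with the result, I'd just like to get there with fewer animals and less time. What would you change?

I'd check the lesions before starting behaviour, since those seven rats cost you four months of testing each. If you can get scanner time, run a T2-weighted MRI, where excitotoxic damage shows as bright oedema. At 7 T, NMDA lesions can show within an hour, so you could scan straight after surgery. That timing doesn't hold everywhere, so check it in your first rats and fall back on one to three days. Oedema overestimates the final lesion severalfold, so use it to catch clear misses, with exclusion rules fixed beforehand by comparing the first few scans, including vehicle controls, against histology.

To use fewer rats, you also need a better hit rate. Overlay the seven failures and look for a pattern. Consistent rostral or caudal sparing calls for an extra or shifted injection, while scattered, one-sided misses suggest a blocked needle or poor levelling. Check flow before each penetration, and try any change in three or four rats perfused at a week. Without MRI, this pilot is your best investment. If failures fall to about 10%, 19 rats will give you the same 17 usable animals.

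Replace the hand drawing with scanned sections about 240 µm apart, tracing surviving perirhinal cortex in QuPath or Fiji as a percentage of sham values. Staining a series for NeuN makes the borders quicker to call, and may reveal loss that Nissl hides by also staining glia. Keep atlas drawings for the smallest, median and largest lesions.

Finally, run object recognition first and cut any tasks that didn't affect your conclusions, but keep the repeated trials, which reduce noise.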